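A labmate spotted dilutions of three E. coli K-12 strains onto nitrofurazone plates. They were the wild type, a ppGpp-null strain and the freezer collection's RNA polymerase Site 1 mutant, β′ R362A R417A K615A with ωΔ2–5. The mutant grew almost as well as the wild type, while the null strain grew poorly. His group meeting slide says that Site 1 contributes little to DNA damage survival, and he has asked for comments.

That slide would label a dominant survival route as minor. The freezer allele, based on low-resolution structures, chiefly strips away phosphate contacts and spares the hydrogen bonds to guanine. It may therefore retain binding, which plates cannot establish.

He should build β′ K615A I619A D622A Q623A with normal ω. This dismantles base recognition and packing, and he should expect sensitivity approaching that of cells without ppGpp.

Before interpreting either allele, he should mix increasing amounts of purified elongation complex with 0.1 µM radiolabeled ppGpp and spot the mixtures onto nitrocellulose. He can then fit fraction bound = Bmax × C/(Kd + C), with C as complex concentration. Wild type should give a Kd around 20 µM, and the pocket mutant should bind too weakly to fit.

He should then repeat the plates across doses, adding the pocket mutant in both normal and ppGpp-null backgrounds. The mutation itself slightly speeds elongation, so he needs to show that it adds no sensitivity when ppGpp is absent.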